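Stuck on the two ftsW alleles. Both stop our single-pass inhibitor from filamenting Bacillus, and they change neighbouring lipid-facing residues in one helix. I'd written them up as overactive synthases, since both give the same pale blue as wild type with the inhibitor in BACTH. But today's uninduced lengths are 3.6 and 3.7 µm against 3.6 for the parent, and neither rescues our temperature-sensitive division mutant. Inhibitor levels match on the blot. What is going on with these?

They probably disrupt the inhibitor's binding site. Overactive synthases should give shorter cells or rescue, and neighbouring lipid-facing residues suit contact with a transmembrane helix. Full-length BACTH can stay pale blue even when recruitment in Bacillus is lost.

1. Image fluorescent inhibitor with a division marker, with each allele as the only ftsW. Diffuse but intact inhibitor, with rings present, means failed recruitment if it reaches wild-type septa.
2. If the inhibitor's transmembrane segment localises alone, repeat BACTH with it beside full length, since it can expose a hidden defect. Use liquid assays, an unrelated membrane protein as the negative and PBP2B to check each FtsW fusion.
3. Confirm by co-IP from Bacillus. If wild-type signals are weak, crosslink or swap tag orientations.
4. If recruitment and binding persist, they may bind without being inhibited. Titrate inducer, since a modest affinity loss should let filamentation return at higher doses.

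For now, write them up as inhibitor-resistant alleles with no evidence of hyperactivity.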